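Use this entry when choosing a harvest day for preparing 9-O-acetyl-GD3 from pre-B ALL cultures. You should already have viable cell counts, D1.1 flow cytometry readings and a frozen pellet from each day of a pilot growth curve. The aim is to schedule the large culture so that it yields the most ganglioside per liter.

1. Extract lipids from part of each pellet without using base, because alkali strips O-acetyl groups.

2. Quantify 9-O-acetyl-GD3 against standards by mass spectrometry or thin-layer immuno-overlay. This measurement decides the schedule. The brightest day by flow may not be the richest, since D1.1 also recognizes glycoproteins that lipid purification will discard.

3. Dissolve the remaining cells in 1% Triton X-100 at pH 7.4 and run a D1.1 immunoblot. It is informative because 9-O-acetyl sialic acid on proteins can outlast electrophoresis and transfer. Expect many bands, with one close to 100 kDa attributed to sialylated nucleolin and another close to 75 kDa.

4. Before naming a band, immunoprecipitate the candidate and probe it with D1.1. The sizes are known mainly from one line, and this clone's link to nucleolin is indirect.

5. Multiply measured ganglioside per cell by cells per liter, and harvest on the day with the highest product. Do not correct flow readings using band intensities, because a lysate blot does not reveal the protein share of surface staining.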